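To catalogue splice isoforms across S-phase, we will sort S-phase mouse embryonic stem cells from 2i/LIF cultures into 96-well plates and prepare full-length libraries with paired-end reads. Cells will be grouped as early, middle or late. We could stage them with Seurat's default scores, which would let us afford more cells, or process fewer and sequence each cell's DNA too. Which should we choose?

Comments: The cheaper route relies on signatures from another biological system, under a rule that assigns one category whenever nothing scores positively. If signatures travel badly, that category fills with whatever they fail to recognise.

Seurat's lists come from human tumors, and its catch-all is G1. Zero-centered scores would put about a quarter of your cells there, but expect more than half, probably through species or cell-type mismatch. The few S calls mark early S and the few G2/M calls late S, leaving you no identifiable middle group.

Take the second route, since progression markers transfer poorly and need deriving against replication in your own cells.

1. Include G1 controls. Lyse each cell with carboxylic acid magnetic beads to retain chromatin, and use the supernatant for RNA-seq.
2. Amplify the DNA and sequence about four million reads per cell.
3. Correct 40–80 kb bins against the controls, call replicated bins, and keep cells that are 10–90% replicated.
4. Fit expression against that percentage to find markers, and use the same percentage to define your three groups.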